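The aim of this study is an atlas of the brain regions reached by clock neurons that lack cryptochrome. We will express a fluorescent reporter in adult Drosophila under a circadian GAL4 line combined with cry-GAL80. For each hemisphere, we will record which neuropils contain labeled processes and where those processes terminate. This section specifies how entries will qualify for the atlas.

Genotype alone will not qualify an entry, since CRY-positive groups stay labeled despite cry-GAL80 in one or more driver combinations. We will first image around ten brains of each genotype, with and without the repressor, under fixed settings and with the same strong, non-random reporter. Anti-PER and anti-PDF will guide cell counts for every group in the parent pattern, and each will be ruled out separately. Any residual signal in an unwanted group will make the fiber assignments preliminary. In that event, a branch or termination will enter the atlas only after a separate, more restricted driver reproduces it.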